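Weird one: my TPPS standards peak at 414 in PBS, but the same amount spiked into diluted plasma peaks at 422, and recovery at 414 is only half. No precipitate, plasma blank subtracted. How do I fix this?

Your TPPS is most likely bound to albumin, which shifts the Soret band to about 422 nm. Reading at 414 puts you on the side of that narrow peak, so recovery looks low even though the porphyrin is still there.

Try 0.1% SDS (final) in samples, standards and blanks, since it suppresses TPPS binding to protein. Plasma may need more SDS or further dilution, so check that the peak returns to 414 and recovery is restored at your highest plasma concentration.

If the shift persists, skip the SDS, make your standards in pooled blank plasma at the same dilution as the samples, and read everything at 422. Try 0.2 to 2 µM for a 1 cm path, allow about 15 minutes in the dark, and keep subtracting the plasma blank. Changing wavelength alone won't do, because bound and free TPPS have different absorptivities.

To confirm the cause, add about 1 mg/mL albumin to a PBS standard, then scan it and the spiked plasma, both without SDS, from 380 to 700 nm, using more TPPS if the weak Q bands are hard to see.

- If albumin reproduces the shift and the plasma spike keeps four Q bands, it is protein binding.
- If the spike shows just two, near 555 and 595 nm, you have the less likely zinc complex, which also peaks near 422. Add about 1 mM EDTA before spiking, since it won't readily remove zinc afterwards.

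If SDS fails and blank plasma is scarce, add excess albumin to both standards and samples until the spectrum stops changing. Check for 90 to 110% recovery in a few individual plasmas, and use standard additions for any that fail, especially haemolysed ones, since haemoglobin absorbs strongly here.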